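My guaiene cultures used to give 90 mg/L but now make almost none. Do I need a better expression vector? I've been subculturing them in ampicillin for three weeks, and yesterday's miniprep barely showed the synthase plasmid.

Probably not. Your cultures have almost certainly been taken over by cells that lost the synthase plasmid. Beta-lactamase destroys the ampicillin in the medium within hours, and each transfer carries some enzyme over, so plasmid-free cells survive and outgrow the producers. Three weeks is ample time for that.

Go back to an early glycerol stock, or retransform fresh cells with the original plasmid prep. Avoid yesterday's miniprep, as any surviving plasmid may have mutated. Select on 100 µg/mL carbenicillin, which is more stable, along with the antibiotic for any pathway plasmid. Test three colonies under your original conditions and freeze stocks from their uninduced starters.

From then on, start every run from a fresh colony. If you use a lac-based promoter, add 0.5% glucose to plates and starters to limit leaky expression. Pellet the starter and resuspend it in fresh medium before inoculating, which removes much of the beta-lactamase.

To confirm the loss, plate dilutions of the old culture without antibiotic, then patch about 50 colonies onto carbenicillin. I'd expect few to grow. Do the same at the end of your next production run.

If fresh transformants keep the plasmid but still produce poorly, sequence it, check any pathway plasmid and make fresh inducer. A new vector is only worthwhile if you see substantial loss within a single run, in which case I'd move to kanamycin selection or a lower-copy backbone compatible with your other plasmids.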